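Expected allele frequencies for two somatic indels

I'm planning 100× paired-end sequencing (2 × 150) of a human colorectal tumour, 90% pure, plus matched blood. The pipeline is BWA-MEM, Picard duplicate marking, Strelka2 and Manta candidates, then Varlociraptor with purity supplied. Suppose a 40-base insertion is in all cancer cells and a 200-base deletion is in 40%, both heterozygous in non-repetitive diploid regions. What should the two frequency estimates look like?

Both indels are large relative to a 150-base read. BWA-MEM will often soft-clip reads carrying the 40-base insertion, and the 200-base deletion will appear as clipped or split reads and pairs mapping too far apart. Reference reads align more easily, so simply counting gapped alignments would underestimate both frequencies.

For that bias to carry into your results, variant reads would have to be lost from the locus or scored as reference. In non-repetitive sequence, a clipped read generally has enough unique flank, or a well-placed mate, to stay at the right position. Varlociraptor then realigns the reads against both alleles, uses fragment lengths as further evidence for the deletion, and accounts for the alleles' different chances of being sampled. Ambiguous reads simply carry less weight. Manta should assemble both candidates at this depth, so any remaining bias should be small beside sampling noise.

The insertion occupies one of two copies in every cancer cell, giving a frequency of 0.50 among cancer cells and 0.45 in the bulk DNA. The deletion's frequency is 0.40 × 0.5 = 0.20 among cancer cells and 0.18 in the bulk. Because you supply purity, Varlociraptor estimates the cancer-cell values, and you should not correct them again.

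With around 100 informative fragments per site, binomial sampling gives standard errors of roughly 0.055 and 0.04 after purity adjustment, slightly more if duplicates and overlapping mates reduce the effective depth.

Expect the insertion near 0.50, usually within roughly 0.39–0.61, and the deletion near 0.20, usually within roughly 0.12–0.28. Both should be confidently somatic, with essentially no support in blood, and the clonal insertion should be readily distinguishable from the subclonal deletion.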